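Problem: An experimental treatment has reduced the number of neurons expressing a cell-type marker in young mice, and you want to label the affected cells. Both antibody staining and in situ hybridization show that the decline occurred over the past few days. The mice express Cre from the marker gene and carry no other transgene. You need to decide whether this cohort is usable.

Stain for Cre protein in treated and control animals at the intended injection age, pairing it with marker protein and, separately, marker transcript. If treatment raises the marker-negative fraction of Cre-positive cells while total Cre counts hold steady, affected neurons remain accessible. Promptly inject a fast Cre-dependent vector, such as herpes simplex, and count marker-negative labeled cells too. Marker staining alone can wrongly disqualify a cohort, because Cre can remain after the marker becomes undetectable. Evidence is limited to neonatal mice, so repeat the stain for each injection age.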